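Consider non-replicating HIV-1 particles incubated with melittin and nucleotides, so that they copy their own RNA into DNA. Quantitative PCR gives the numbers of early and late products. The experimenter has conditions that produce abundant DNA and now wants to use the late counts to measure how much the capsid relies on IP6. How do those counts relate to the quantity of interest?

A late product appears only if nucleotides reach a core and that core stays functional long enough. As a simple model at melittin dose m, write

L(m) = N × A(m) × S(m).

Here N is the particle input, A is the fraction accessible to nucleotides, and S is the probability that an accessible core finishes synthesis. Assuming IP6 does not alter access, matched reactions with and without it give

R(m) = L₊(m) / L₋(m) = S₊(m) / S₋(m).

Access cancels out. A dose can therefore make A large, giving abundant DNA, while R stays near one because unsupplemented cores still survive. This can occur below about 2.5 µg/mL at 50 nM capsid protein. Residual membrane may be what keeps S₋ high, and no calculation of IP6 dilution would capture that. As more melittin removes the protection, R should rise and then flatten. Both the threshold and the mechanism are weakly established, so the curve must be measured.

First, fix N at 50 nM capsid protein. Use 50 mM Tris at pH 7.5, 100 mM NaCl, 1 mg/mL albumin, 5–8 µM of each dNTP, and 1.65 mM total ribonucleotides with equimolar magnesium.

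Second, set m to 1, 2.5, 5, 10 and 20 µg/mL, each with zero and 40 µM IP6. Include reactions without melittin and without dNTPs, and incubate for 16 hours at 37°C.

Third, measure early DNA to confirm initiation and late DNA to calculate R. Signal that appears without dNTPs is background, such as plasmid. When L₋ reaches that floor, R is a lower bound.

Finally, select m where R is on its high plateau and L₊ remains strong, looking first near 10 µg/mL. The choice holds for that input, preparation and melittin lot. If cGAS detection follows, test the dose on naked DNA, since inhibition can occur above about 25 µg/mL.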